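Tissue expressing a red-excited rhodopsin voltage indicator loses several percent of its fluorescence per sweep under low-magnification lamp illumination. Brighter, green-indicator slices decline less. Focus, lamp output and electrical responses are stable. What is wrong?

Probably nothing is broken. Archaerhodopsin-based sensors such as QuasAr and Archon are quite photostable in single cells, imaged with lasers at tens to hundreds of watts per square centimetre, but that doesn't predict the drift of a tissue average. They are extremely dim, and a lamp at low magnification excites them weakly and collects emission poorly, so fading autofluorescence may dominate the baseline. Green indicators are bright enough to outweigh more of the background, which would explain their smaller decline.

That cause is likely but unproven. The quickest test is to image tissue with no indicator at identical settings, subtract the camera offset, and compare raw counts. Then leave an expressing slice in darkness for a few minutes and repeat the sweep.

- If the control is nearly as bright and loses similar counts, background is the cause. Pre-illuminating until the decline slows will help, as may a narrower emission filter, but neither adds voltage signal.
- If only expressing tissue declines and it recovers in darkness, suspect reversible rhodopsin photochemistry. Turn the light on earlier, discard the initial transient, and keep the sweep intervals fixed.
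- If only expressing tissue declines and it stays dim, the indicator or its fluorescent tag is bleaching. Check that your filters exclude the tag, and shorten the illumination.

Also image a chamber containing only solution. High counts there mean excitation leakage or fluorescence from the chamber or anchor, which further dilutes any response.

Judge drift and sensitivity separately, since a drifting rhodopsin recording can still give good evoked responses. Interleave unstimulated sweeps, subtract their average, and divide by resting fluorescence. Check that this flattens an independent unstimulated sweep, and distrust slow features no larger than the residual. Before trusting what remains, confirm that it is absent from stimulated control tissue, because activity also changes light scattering. A bright fusion tag shows expression, but doesn't establish that you are detecting the rhodopsin.

If the corrected population signals are inadequate, I would use the green indicator, or a voltage-sensitive dye such as di-4-ANEPPS if you don't need cell specificity. If you need the rhodopsin, for example to combine it with blue-light stimulation, move to a roughly 640 nm laser and a high numerical aperture objective over a small field.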